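Materials sold under one name can differ in ways their specifications ignore, so a repeatable result may belong to the batch.

One lot of the respiration inhibitor antimycin A can stop heart-derived cells from dividing while others barely slow them, although all raise the same stress marker. Nobody knows which difference is responsible, and returning to the same vial only repeats its peculiarity.

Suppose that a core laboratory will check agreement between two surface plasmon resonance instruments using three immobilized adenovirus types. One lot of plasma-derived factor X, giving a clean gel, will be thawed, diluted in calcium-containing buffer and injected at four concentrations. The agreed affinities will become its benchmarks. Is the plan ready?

Here too, a single source feeds every measurement, so agreement could conceal a common error.

| Role | Cell culture | Binding assay |
|---|---|---|
| Single source | Antimycin vial | Factor X lot |
| False reassurance | Stress marker | Clean gel |
| Hidden variable | Unknown | Trace factor Xa |
| Doubtful conclusion | Inhibition halts growth | Types differ in affinity |

The benchmarks could err in either direction. Unlike the antimycin case, this one offers a named suspect that can be disabled.

Practical experience indicates that the protease Xa disturbs measurements on some adenovirus types only, so sharing a stock doesn't ensure fairness. Before running, incubate all the factor X with the covalent inhibitor GGACK at 125 µM for 30 minutes on ice. Dialyze at 4°C to remove free inhibitor, and remeasure the concentration.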